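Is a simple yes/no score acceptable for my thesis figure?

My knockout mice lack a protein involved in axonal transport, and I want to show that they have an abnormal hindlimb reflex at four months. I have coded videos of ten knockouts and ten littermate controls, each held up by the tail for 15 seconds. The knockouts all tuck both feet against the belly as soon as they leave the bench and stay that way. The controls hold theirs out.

Yes, score the videos blind and plot the fraction clasping in each group, with the 15-second duration in the legend. A test that short can miss subtle neuropathy, in which the legs start apart and creep inward over several minutes. That is when you would film for six minutes and measure angles. Your knockouts tuck their feet in the moment they are lifted, so you have already detected the abnormality, and hanging them longer would be needless stress. Just avoid claiming that clasping alone locates the defect in peripheral nerves.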